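Dear student,

Stain a larval fly brain for the transmitter GABA, and it only partly matches the cells picked out by the standard genetic tools for "GABA neurons". One tool even includes growth-controlling insulin cells. Trust the name, and you may credit one population with another's work, as you can whenever a single identifier goes unchallenged.

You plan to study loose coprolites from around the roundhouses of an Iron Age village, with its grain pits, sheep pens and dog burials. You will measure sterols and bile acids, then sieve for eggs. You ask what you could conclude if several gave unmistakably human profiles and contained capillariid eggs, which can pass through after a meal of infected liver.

Your profile is like the geneticist's tool, and dogs may be the population it includes unannounced. Apparently human coprolites can prove rich in dog DNA, although examples are few and the explanation uncertain. You might describe villagers eating liver that they actually threw away. You could say only that a person or a dog ate animal tissue.

To say more, check host DNA, for no lipid profile is clear enough to settle this. Start with the egg-bearing specimens, but include the unremarkable ones. Take 0.25 g of interior, obtain 2–4 million shotgun reads, verify ancient damage, and weigh dog against human counts beside blanks and sediment. If dog prevails, call the specimen possibly canine and draw nothing about human diet from it.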